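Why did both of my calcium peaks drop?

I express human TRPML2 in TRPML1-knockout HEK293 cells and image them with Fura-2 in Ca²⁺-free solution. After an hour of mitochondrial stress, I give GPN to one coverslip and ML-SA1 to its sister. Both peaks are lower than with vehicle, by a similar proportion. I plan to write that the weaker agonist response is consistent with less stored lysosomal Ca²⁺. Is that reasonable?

Best answer: Yes. Store size can be a poor guide when cells contain oxidant-sensitive TRPML1. Sustained oxidation makes that channel open more readily, which can lower the GPN peak through leak while raising the ML-SA1 peak, even with overexpression.

Your cells lack TRPML1, however, and oxidants do not activate TRPML2, so that sensitization is absent. Less stored Ca²⁺ means less driving force and slower release, which fits both of your peaks. Report each baseline-subtracted peak relative to its vehicle control, and keep your sentence as it is.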